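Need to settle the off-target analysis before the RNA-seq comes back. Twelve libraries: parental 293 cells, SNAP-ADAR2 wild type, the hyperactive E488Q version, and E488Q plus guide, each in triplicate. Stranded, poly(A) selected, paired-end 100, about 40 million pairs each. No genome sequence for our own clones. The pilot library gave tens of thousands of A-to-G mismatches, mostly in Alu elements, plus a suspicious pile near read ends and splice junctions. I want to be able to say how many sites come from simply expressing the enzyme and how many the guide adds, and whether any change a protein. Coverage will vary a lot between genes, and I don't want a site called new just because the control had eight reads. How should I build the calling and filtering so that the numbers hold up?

I'd test one shared list of sites across all twelve libraries. Align with two-pass STAR, keep unique reads, remove duplicates, count overlapping mates once, and require base quality 30. Ignore six bases at read ends, and exclude homopolymers and intronic positions within four bases of junctions.

Call strand-aware A-to-G changes with JACUSA2 or REDItools. Remove genomic dbSNP variants and sites near 100% throughout any line. Report Alu separately, and use other mismatch types to estimate false positives.

Require 50 pooled reads in both conditions, with at least ten per replicate, and label everything else untestable. Use a beta-binomial test, 5% FDR and a ten-point increase, calling sites new only if the control is below 2%.

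Compare each enzyme with parental, and E488Q plus guide with E488Q alone. Annotate with VEP, and validate recoding hits against genomic DNA to exclude clonal variants.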